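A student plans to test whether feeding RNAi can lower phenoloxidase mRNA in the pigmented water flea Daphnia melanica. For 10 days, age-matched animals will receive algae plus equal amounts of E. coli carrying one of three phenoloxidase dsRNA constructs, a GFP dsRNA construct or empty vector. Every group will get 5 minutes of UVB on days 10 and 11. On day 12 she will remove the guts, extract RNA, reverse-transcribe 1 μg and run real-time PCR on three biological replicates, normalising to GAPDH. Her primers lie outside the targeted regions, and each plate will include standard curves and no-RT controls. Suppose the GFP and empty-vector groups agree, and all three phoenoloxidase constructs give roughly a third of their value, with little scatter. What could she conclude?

I first wonder whether something other than sequence-specific silencing could lower phenoloxidase in these groups. It is involved in immunity as well as pigmentation, so bacteria, dsRNA and UVB could all alter its expression. But every group receives the same bacterial dose and UVB, and the GFP group matches empty vector, so a general response to dsRNA is a poor explanation for a threefold drop. An off-target effect would have to recur at about the same strength with all three constructs, which is unlikely if they cover different sequences.

Next I consider whether RNA from the food could distort the measurement. Some bacteria will probably remain on the limbs and carapace after gut removal, but her primers lie outside the targeted regions, so neither the dsRNA nor its plasmid should amplify. Even if they did, they would raise the signal and hide knockdown. The no-RT controls cover genomic DNA.

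Could the reference gene be moving instead? GAPDH would have to rise about threefold with each phenoloxidase construct while staying unchanged with GFP dsRNA. I see no good reason for that, and with equal RNA input it would be visible as GAPDH crossing threshold roughly 1.6 cycles earlier.

I think she could conclude that feeding these constructs specifically lowers phoenloxidase mRNA by about two thirds in gut-removed animals, measured on day 12 after this UVB exposure. That answers her question, and it supports an effect reaching tissues beyond the gut. Whether enzyme activity or pigmentation also falls would need separate measurements.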